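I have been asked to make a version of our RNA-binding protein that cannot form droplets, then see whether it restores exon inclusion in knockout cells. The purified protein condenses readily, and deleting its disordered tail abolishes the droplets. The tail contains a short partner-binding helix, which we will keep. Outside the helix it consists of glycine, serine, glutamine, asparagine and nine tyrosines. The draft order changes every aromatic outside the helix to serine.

When does a blanket substitution mislead? It does so when it removes several aromatic types with different jobs. TDP43 is the case I remember: keeping its helix does not protect splicing, because two flanking tryptophans support exon skipping although droplets form without them. Changing only its phenylalanines to serine blocks condensation and largely preserves splicing.

Here, though, tyrosine is the only aromatic outside the helix. There is no second type to lose by accident, and replacing the most abundant type gives exactly the construct already drafted. I will order it as written.

I will compare condensation with wild type at matched nuclear concentrations, then check purified full-length protein with and without RNA, reaching above its physiological concentration. For splicing, I will compare cells at matched expression, include tail and RNA-binding deletions for scale, and check endogenous exons in stable lines near native levels.

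If the mutant stays dispersed and rescues, that argues against a need for visible condensates. If it fails, the result is ambiguous, as with any loss-of-function mutant.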